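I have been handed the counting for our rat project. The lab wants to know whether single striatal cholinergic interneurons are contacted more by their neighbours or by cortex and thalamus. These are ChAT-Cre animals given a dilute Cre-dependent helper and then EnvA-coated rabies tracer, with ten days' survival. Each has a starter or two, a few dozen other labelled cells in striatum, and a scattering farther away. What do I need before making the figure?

I cannot simply total the tag-negative neighbours. Leaky TVA lets tracer straight into nearby cells without Cre, and that could explain much of my few dozen. I need several Cre-negative rats, injected and sampled identically and also kept ten days, since labelling accumulates. Their cortex and thalamus should be empty, which I will check. Then I will take their mean striatal count off my mean striatal count and divide by the unchanged mean distant count. Finally, I will subtract the worst control from each rat. If the neighbours' lead disappears, I cannot claim it.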